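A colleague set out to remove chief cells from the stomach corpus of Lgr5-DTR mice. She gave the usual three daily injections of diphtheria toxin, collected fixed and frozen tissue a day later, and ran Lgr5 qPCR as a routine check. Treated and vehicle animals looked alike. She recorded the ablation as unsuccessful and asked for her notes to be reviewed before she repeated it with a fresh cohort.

The repeat should wait, because a successful ablation can give exactly this result. Bulk qPCR reflects the number of expressing cells multiplied by the transcripts in each. Losing chief cells raises stromal R-spondin 3, which probably drives Lgr5 up in the remaining gland and isthmus. Over three days, that gain can offset the entire loss. In situ hybridization would pick up the same induced transcripts.

She should instead stain her fixed tissue for the chief cell marker gastric intrinsic factor (GIF), together with GSII lectin and Ki67. In matched corpus regions, she should count GIF+ cells per vertically sectioned gland, listing GIF+GSII+ cells separately. Each animal's depletion is 1 − (its GIF+ cells per gland ÷ the vehicle mean).

If basal GIF+ cells have nearly vanished, controls retain theirs, and histology confirms the cells are missing, the cohort is usable. An intact GIF+ compartment would support her original verdict. The masking effect rests on thin evidence and is not seen by every group, so she should check it by plotting her qPCR values against the counts.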